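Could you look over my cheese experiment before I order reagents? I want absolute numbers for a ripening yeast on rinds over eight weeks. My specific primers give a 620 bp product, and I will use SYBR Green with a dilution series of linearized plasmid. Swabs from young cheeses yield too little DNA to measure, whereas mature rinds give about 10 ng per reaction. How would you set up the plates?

I would first give all the wells a common floor of total DNA. Long products can amplify poorly in wells containing almost none, which describes both your standards and your early swabs. Mature rinds would then read too high, exaggerating the yeast's growth, even with a tidy calibration line.

1. Check pUC19 for primer binding sites, and prepare it at 1 ng/µL.
2. Include 1 µL per 20 µL reaction in the bulk mix, giving 0.05 ng/µL. Supplementing only the standard diluent would leave the young swabs mismatched.
3. Try 0, 0.025, 0.05 and 0.1 ng/µL on high and low standards and both ages of rind. This pilot matters because support for the approach comes from a single laboratory and some mixes show no benefit.
4. Load unsubtracted fluorescence into LinRegPCR, fit baselines, and take each well's log10 slope across four to six exponential cycles. Calculate percent efficiency as 100 × (10^slope − 1).
5. Keep the smallest dose that brings all templates together within 70–110%, with clean blanks and unaltered melt peaks.

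Check the rind extracts for inhibition separately.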